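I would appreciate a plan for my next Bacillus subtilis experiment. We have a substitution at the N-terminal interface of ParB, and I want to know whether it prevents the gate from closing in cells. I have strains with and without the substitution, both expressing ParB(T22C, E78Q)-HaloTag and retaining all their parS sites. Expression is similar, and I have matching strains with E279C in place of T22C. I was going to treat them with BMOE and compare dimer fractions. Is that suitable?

Yes, use the cross-linking assay. It misleads when dimer fraction is read as chromosome association, because hydrolyzing ParB is apparently largely open even within partition complexes, while E78Q closes largely without parS. You are asking about the gate itself, and both strains carry E78Q, so the parent should give a strong signal against which a closure defect can be seen. Clamps that close off DNA count toward your answer too.

1. Grow independent cultures of each strain to the same density and chill the cells.
2. Add 0.5 mM BMOE for 15 minutes on ice, keeping an untreated sample alongside.
3. Quench, label the HaloTag and separate the proteins by SDS-PAGE.
4. Divide the sum of all dimer bands by total ParB signal, counting internally cross-linked protein as monomer.
5. Process the E279C strains in parallel to confirm that the chemistry works and the protein still dimerizes.

A lower T22C fraction with unchanged E279C cross-linking supports impaired closure, provided the substitution does not directly disturb the reporter cysteine. Report it as a conformational effect in the E78Q background.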